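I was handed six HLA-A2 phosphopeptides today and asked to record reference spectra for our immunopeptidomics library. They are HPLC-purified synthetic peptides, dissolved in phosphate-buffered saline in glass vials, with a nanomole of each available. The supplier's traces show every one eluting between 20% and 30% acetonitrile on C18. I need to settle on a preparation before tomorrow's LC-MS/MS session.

Reference spectra like these come from purified synthetic material injected without enrichment. If these were ligands captured from a lysate, I would use a hydrophilic interaction tip, since C18 can lose hydrophilic peptides and carry along suppressing detergents. But mine never encountered a lysate, and all six demonstrably bind C18. I only need to remove salt.

I will acidify, load a conditioned C18 tip, wash with 0.1% trifluoroacetic acid, elute with 50% acetonitrile, dry, and reconstitute for injection. With no DNA and no IMAC step, I need neither nuclease nor esterification.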